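Two-enzyme DNA fingerprinting is meant to reveal which Listeria innocua strains persist in a food plant. I read that some clones give no pattern with one enzyme, ApaI, possibly because their DNA is methylated. Demanding both patterns erases those clones, long-term residents included. My takeaway is that an entry requirement can remove a whole class of real cases unseen.

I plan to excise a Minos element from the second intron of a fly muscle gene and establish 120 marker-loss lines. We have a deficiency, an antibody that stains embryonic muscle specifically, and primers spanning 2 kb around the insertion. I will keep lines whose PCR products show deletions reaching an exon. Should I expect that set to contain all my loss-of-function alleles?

My keep-or-discard decision rests on one property of typical positives. Any positive lacking it will leave before another test can speak for it. The shortened band is my ApaI pattern, and a mutant with a tiny or distant lesion is my untypeable clone. So I may undercount, while the survivors persuade me that only exon deletions matter.

A Minos line can lack detectable protein despite complete excision and intact exons, perhaps through damage to intronic regulatory sequence. That rests on one allele, so I can't predict how many I would miss.

I will therefore stain homozygous embryos from all 120 lines first, beside wild-type and homozygous deficiency embryos. A normal-sized band will neither eliminate a line nor qualify it as a control. Lines with reproducibly reduced signal will be crossed to the deficiency, and for those that fail to complement I will sequence the whole locus, introns included, against the parental chromosome.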